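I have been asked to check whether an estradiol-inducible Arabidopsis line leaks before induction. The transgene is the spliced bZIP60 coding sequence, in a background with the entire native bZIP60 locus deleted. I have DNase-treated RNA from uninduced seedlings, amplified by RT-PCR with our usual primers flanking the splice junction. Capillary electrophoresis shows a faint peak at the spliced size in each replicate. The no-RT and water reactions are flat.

A faint peak here would worry me if the sample contained unspliced bZIP60, because PCR across its double hairpin can create a spliced-size product. That is when I would subtract a genomic DNA background. These plants, however, lack the native locus, and the transgene carries only the spliced sequence, so there is no unspliced template to cause the artifact. The flat controls argue against transgene DNA carryover and reagent contamination. I will read the peak as transgene RNA, quantify it as usual, and report that the line leaks slightly.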